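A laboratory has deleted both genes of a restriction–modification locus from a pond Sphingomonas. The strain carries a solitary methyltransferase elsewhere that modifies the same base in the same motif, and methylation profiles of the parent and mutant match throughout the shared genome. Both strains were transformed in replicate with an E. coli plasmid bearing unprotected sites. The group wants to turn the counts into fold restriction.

Write the parent's transformants per microgram as U × B/R, where U represents delivery and establishment, B is survival of other barriers, and R is fold restriction. With equal delivery, the mutant yields U × B′. Dividing mutant by parent gives R × B′/B.

This misleads when deletion erases methylation and thereby derepresses a methylation-dependent nuclease, lowering B′. Here the solitary enzyme preserves the methylation pattern, so that cause is absent and we can take B′ = B.

The ordinary ratio therefore estimates R. Subtract the parent's mean log efficiency from the mutant's, and back-transform the difference and its confidence limits.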